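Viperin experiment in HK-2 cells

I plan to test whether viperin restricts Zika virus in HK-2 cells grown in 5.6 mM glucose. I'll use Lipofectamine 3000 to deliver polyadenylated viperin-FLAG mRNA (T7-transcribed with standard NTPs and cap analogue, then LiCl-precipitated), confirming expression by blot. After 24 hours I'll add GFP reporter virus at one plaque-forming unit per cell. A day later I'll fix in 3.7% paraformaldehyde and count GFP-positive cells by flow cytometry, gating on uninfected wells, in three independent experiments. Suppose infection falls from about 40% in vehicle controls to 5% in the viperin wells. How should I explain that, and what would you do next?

Let's list what the viperin wells receive that the vehicle wells don't: the protein, and also the RNA encoding it. With a plasmid we might worry about DNA sensing, but here any leftover template should be minor, since LiCl precipitates DNA poorly. Lipid stress is largely covered if our vehicle contains Lipofectamine, and a small FLAG tag is unlikely to explain an eightfold fall.

The RNA is a much bigger concern. T7 polymerase makes double-stranded by-products, and LiCl brings them down with the message. Capping with an analogue leaves some transcripts with a 5′ triphosphate, conventional analogues give cap 0, and standard NTPs leave the uridines unmodified. We are delivering good ligands for RIG-I, MDA5 and PKR into epithelial cells capable of an interferon response, then allowing 24 hours for it to develop. Zika is very sensitive to an antiviral state established beforehand, and secreted interferon also protects untransfected neighbours. That could readily take infection from 40% to 5% whatever the RNA encodes. The blot confirms that viperin is made, but cannot tell us that it caused the protection.

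So we can't attribute this drop to viperin. The likeliest explanation is that RNA-triggered innate signalling accounts for much of it, with an unknown contribution from the protein. Next we should transfect an equal amount of an irrelevant, non-fluorescent mRNA of similar length, prepared identically, and measure IFNB1 early and IFIT1 or MX1 at the time of infection. We would expect that control to suppress infection substantially too. Then we should remake both RNAs with N1-methylpseudouridine and cap 1, treat with phosphatase and remove double-stranded RNA. If viperin still lowers infection against the matched control, with interferon-stimulated genes near baseline and viability preserved, we have evidence of restriction.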